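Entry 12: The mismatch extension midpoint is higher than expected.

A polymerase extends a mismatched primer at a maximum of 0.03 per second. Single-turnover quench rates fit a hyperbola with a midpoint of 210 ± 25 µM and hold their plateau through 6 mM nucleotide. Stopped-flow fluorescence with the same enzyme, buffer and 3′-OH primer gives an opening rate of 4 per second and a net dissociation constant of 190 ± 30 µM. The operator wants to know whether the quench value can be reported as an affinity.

Accept the value as an estimate of the net Kd. A high midpoint is misleading when incorporation continues to accelerate after the active site has filled, as may happen if a second nucleotide binds weakly and promotes chemistry. The sign is a rate midpoint several times larger than an independently measured net Kd. A good hyperbolic fit would not exclude that on its own.

Here the fluorescence measurement already supplies the independent value, and the two agree within error. Both used the extendable primer, so there is no dideoxy effect to consider. Opening is also more than a hundred times faster than incorporation, which lets binding equilibrate before chemistry occurs.

Keep the ordinary fit, kobs = kpol[N]/(Kd + [N]), where [N] is nucleotide concentration and kpol is the maximum rate. Report a net Kd of about 200 µM, giving both estimates, their uncertainties and the primer used. Specify that this constant includes enzyme closure, so that readers do not mistake it for ground-state binding. No additional kinetic branch or further titration is needed.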